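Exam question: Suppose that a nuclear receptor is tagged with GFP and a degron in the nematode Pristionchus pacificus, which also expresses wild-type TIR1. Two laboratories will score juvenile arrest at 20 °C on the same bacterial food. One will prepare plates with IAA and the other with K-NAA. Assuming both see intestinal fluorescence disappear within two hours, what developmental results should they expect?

Model answer: Predicting agreement would mean inferring a late, whole-body outcome from an early measurement in one organ. Two interventions can match on such a measurement and diverge afterwards, because it leaves most cells and most of development unobserved.

The intestinal images therefore show that both auxins act, without showing that both will reveal a need for the receptor. Either laboratory, seeing normal growth, could wrongly dismiss it.

In C. elegans, these auxins can arrest the same strain at different stages, or one can fail to arrest it at all. This is an observation without a known explanation, and GFP loss doesn't indicate which will be more severe. Disagreement in Pristionchus is consequently plausible but unproven, and its direction cannot be forecast.

Each laboratory should test both auxins separately, starting at the 4 mM used in C. elegans, with matched ethanol and plain controls. TIR1-only animals on all four media would show whether that dose is tolerated. Neither group should accept a negative until depleted animals develop normally on each compound.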